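Anyone running tuberculosis bacteria through a cytometer would assume that formaldehyde spoils a live/dead stain, since it kills the cells. I read today that calcein violet and Sytox green, applied beforehand, both hold, and healthy growing cultures still score almost entirely live. The reason isn't known.

Fly brains offer something similar. Their engineered lactate sensors seem to demand live imaging, yet resting differences between genotypes remain visible after brief cold fixation, possibly because the sensor's shape is preserved. In both cases the readout is tougher than the specimen.

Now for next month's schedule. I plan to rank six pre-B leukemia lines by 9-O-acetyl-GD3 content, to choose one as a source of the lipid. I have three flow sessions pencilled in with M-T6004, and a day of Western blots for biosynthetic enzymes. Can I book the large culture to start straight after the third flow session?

I notice that I left M-T6004 off the blot list, taking for granted that nothing it sees would get through a gel. That is how people lose usable signals. My gel is their fixative, and my persistent dye would be sugar attached to protein. If proteins contribute to staining, three sessions could agree beautifully on a line that is poor in lipid.

And this antibody does bind many pre-B leukemia proteins, probably through similar glycans, including sialylated nucleolin near 100 kDa and something near 75 kDa. Protein-bound 9-O-acetyl sialic acid can survive blotting. The protein share of cell staining is unknown, so I can't subtract it. I'll add M-T6004 and anti-nucleolin strips, rank the lines by mass spectrometry of lipids extracted without alkali, and only then book the culture.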